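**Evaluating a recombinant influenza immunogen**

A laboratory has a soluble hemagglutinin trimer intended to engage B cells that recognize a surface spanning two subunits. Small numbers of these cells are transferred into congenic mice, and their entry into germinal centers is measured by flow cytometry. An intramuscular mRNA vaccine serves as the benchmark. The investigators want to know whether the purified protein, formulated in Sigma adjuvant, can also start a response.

Give the protein intraperitoneally and examine the spleen, comparing it with the benchmark's draining nodes at day 13. Include an equal intramuscular protein dose as a separate route control.

Using muscle for everything appears more rigorous, but risks rejecting a functional immunogen. With HIV Env apex trimer in Sigma adjuvant, a dose that recruits rare precursors from the peritoneal cavity may recruit almost none from muscle. The evidence does not extend to hemagglutinin, which is why both routes belong in the pilot. Any difference from the benchmark then reflects the entire regimen.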